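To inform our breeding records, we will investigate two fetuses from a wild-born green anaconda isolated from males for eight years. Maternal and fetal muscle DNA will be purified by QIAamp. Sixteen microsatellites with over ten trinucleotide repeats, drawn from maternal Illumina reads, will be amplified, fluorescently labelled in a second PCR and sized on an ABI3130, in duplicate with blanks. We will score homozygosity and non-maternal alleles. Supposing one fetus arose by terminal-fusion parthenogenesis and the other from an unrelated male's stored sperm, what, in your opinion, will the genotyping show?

An oocyte heading for terminal fusion first recombines its chromosomes, then separates the homologues at meiosis I and the sister chromatids at meiosis II. It then reunites with the second polar body. Its two copies of each locus are therefore identical unless a crossover between that locus and the centromere has preserved both maternal alleles. Some heterozygosity can survive, especially far from centromeres, but it should not be mistaken for paternity because it introduces no foreign allele.

A stored sperm waits for years in the oviduct, but does not replicate its DNA during that time, so its repeat lengths remain essentially unchanged. Once it fertilises an egg, its alleles are copied into every fetal muscle cell and remain there to be extracted and sized.

The main risk is that the father shares the mother's alleles, concealing his contribution. This would have to happen at all sixteen loci. Long trinucleotide repeats tend to be variable, and the male is unrelated. Even with a pessimistic 70% chance of a match at each locus, the chance of matching throughout is roughly 0.3%, assuming independence. The sexual fetus would also have to lose much of the maternal heterozygosity to resemble its sibling. Some markers may be homozygous in the mother and so say nothing about that loss, but they can still reveal paternal alleles.

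The genotyping should distinguish the fetuses clearly. The parthenogen will carry only maternal alleles and be homozygous at most, possibly all, loci, including many at which its mother is heterozygous. The sexually produced fetus will carry one maternal allele at each locus, show ordinary heterozygosity, and have non-maternal alleles at several or many loci, reproduced in both runs. The records can then list one as a parthenogen and the other as sired through long-term sperm storage.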